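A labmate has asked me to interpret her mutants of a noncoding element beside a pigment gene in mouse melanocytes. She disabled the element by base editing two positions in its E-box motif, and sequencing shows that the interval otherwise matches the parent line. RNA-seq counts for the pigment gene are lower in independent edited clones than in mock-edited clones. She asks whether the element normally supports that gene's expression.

Could the edit itself have created a misleading transcript? That happens when removing a stretch of DNA takes out the place where an RNA ends but spares its promoter. The RNA can then run into a neighbor on either strand. Here, two bases in a transcription factor binding site were substituted and nothing was removed. The interval keeps its termination signals and its spacing, so that concern does not apply, and the gene counts can be read in the usual way.

I'll treat independent clones as the biological replicates, normalize for library size, and test edited against mock-edited cells. I'll also plot each clone's value so that one odd line cannot carry the result, and check that genotype isn't confounded with library batch. She should get an effect size with its confidence interval.

Provided the decrease is consistent, my answer will be yes. The intact motif contributes to the pigment gene's expression in these cells, as expected for part of an enhancer.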